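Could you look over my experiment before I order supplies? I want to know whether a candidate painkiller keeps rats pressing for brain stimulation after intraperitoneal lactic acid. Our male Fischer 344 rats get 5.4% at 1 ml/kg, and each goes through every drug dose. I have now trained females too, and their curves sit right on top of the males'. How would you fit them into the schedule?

Give the females their own acid pilot first, because overlapping baselines can conceal different sensitivity. Start low and increase until their maximal rate falls partway, as far as your males' does. Expect to land near 1.8%, a third of your usual strength. Keep them off 5.4%, which can almost abolish pressing after one injection, without full recovery in two weeks. That warning rests on little evidence, and findings vary among labs, so verify the ratio in your colony. Then schedule each retest only once that animal has regained its original baseline.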